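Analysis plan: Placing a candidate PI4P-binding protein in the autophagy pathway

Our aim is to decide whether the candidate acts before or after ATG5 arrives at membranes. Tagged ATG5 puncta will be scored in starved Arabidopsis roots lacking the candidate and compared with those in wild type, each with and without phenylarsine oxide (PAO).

No order will be drawn from puncta alone. PAO depletes ATG5 puncta in starved wild-type roots while enriching ATG5 in the membrane pellet, so a similar-looking mutant need not have a recruitment defect.

For every imaged condition, we will fractionate matched roots, blot total, soluble and pelleted ATG5, and assay ATG8 lipidation separately. If the mutant loses both puncta and pellet signal with total ATG5 preserved, we will conclude that the candidate supports ATG5 recruitment or retention. If the readouts split, we will report them with lipidation and leave the candidate unplaced.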